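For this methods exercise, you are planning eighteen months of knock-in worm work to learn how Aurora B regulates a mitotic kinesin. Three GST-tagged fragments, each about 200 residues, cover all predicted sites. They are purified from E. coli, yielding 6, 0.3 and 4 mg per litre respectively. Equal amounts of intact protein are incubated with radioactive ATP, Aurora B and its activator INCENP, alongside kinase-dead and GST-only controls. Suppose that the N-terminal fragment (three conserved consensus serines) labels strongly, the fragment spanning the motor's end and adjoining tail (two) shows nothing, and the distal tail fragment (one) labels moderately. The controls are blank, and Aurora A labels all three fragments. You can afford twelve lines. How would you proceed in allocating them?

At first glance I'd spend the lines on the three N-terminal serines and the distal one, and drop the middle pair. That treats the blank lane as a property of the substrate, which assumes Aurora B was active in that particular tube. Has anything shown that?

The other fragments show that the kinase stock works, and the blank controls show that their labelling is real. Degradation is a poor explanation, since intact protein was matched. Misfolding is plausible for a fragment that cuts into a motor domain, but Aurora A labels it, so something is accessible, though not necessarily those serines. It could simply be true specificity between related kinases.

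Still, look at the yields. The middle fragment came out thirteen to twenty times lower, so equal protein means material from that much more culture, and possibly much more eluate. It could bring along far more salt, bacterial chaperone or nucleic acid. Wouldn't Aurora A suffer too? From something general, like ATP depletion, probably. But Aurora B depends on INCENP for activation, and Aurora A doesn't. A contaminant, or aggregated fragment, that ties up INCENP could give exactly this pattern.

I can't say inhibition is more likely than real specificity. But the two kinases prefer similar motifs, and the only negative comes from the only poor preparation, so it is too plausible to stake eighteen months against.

Would ruling out inhibition make the blank trustworthy, though? It wouldn't. A kinesin motor is one fold of roughly 340 residues, so this fragment carries an incomplete domain, and its low yield fits misfolding. Its serines could be buried while Aurora B is fully active in the tube and Aurora A labels something else. I need to change the substrate itself. Shorter pieces carrying less of the broken fold have a better chance of exposing the sites, and clean, soluble preparations would also reduce any inhibitory carryover.

Before fixing the allocation, I'd make nested fragments of about 120 residues and shorter around the two serines, keeping their flanking residues, and retest them with Aurora B–INCENP. Alanine versions would confirm which residue takes any label. That costs weeks out of eighteen months.

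Meanwhile the middle pair remain full candidates, since brightness on a fragment says little about importance in mitosis. I'd pencil in six lines for alanine and phosphomimetic versions of each of the three regions, one for all six alanines and one for a wild-type control. The last four would split whichever cluster gives a phenotype into single sites. The middle pair would move down the list, provisionally, only if short, soluble pieces also stayed blank.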